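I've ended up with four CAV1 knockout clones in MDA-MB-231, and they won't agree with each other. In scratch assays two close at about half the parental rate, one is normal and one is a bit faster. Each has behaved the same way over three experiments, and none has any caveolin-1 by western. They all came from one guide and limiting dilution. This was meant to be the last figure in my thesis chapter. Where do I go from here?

Your best next step is to test knockout pools, because this looks most like clonal variation. MDA-MB-231 is heterogeneous, and single-cell clones can migrate at stably different rates without any editing. Your repeats show that the differences are real, but not yet that CAV1 causes them.

Electroporate Cas9 RNPs with two new guides separately, alongside a nontargeting control. Blot after seven to ten days, and assay promptly if caveolin-1 is down by at least 80 to 90%. This averages out clonal differences and avoids your original guide's off-targets, and should take four to six weeks. If time is tighter, two independent siRNAs at 10 to 20 nM, assayed at about 72 hours, can give you an answer in a fortnight.

Meanwhile, compare growth rates, since the slow clones may simply divide more slowly. Sequence the edits and check your antibody's epitope too. Caveolin-1 beta starts at methionine 32, so an early edit can spare it and an N-terminal antibody will miss it. An antibody recognising both isoforms will show whether the two faster clones are true nulls.

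For the scratches, use equally confluent monolayers in 0.5 to 1% serum and image the same positions over 12 to 18 hours to limit the contribution of division. Run three independent experiments and analyse them blind. Culture inserts help if your gap widths vary.

If both pools slow down, re-express untagged CAV1 at near-parental levels, using guide-resistant cDNA if Cas9 is still present. Rescue against empty vector would make a strong figure. If the pools migrate normally, conclude that CAV1 loss has little effect under these conditions. Should new editing be impossible, try that rescue in all four clones, since each then serves as its own control.

Show all four clones individually whatever happens, ideally beside several wild-type subclones. Together with the pool result, they make a defensible final figure even if the answer is negative, so agree that stopping point with your supervisor now.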